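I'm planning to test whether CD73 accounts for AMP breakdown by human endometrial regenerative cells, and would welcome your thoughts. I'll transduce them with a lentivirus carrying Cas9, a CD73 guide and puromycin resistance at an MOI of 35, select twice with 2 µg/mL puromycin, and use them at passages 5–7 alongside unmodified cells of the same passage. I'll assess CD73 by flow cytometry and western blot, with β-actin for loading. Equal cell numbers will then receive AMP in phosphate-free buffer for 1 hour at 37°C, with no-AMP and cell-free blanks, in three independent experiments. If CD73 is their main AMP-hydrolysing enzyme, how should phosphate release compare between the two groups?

Your assay relies on intact cells displaying an ectoenzyme and releasing little phosphate of their own. Endometrial regenerative cells suit it, being mesenchymal-like cells with abundant surface CD73, and your blanks cover leakage and spontaneous AMP breakdown.

Because your comparator is unmodified, transduction or selection could itself shift CD73. To mimic a knockout, though, it would have to remove most of a strongly, constitutively expressed protein for several passages, which is unlikely. A non-targeting guide would tidy up attribution, but should not change the result.

Unlike a cloned line, your selected pool will probably retain some unedited cells and in-frame alleles. That leaves residual activity, but would hide the effect only if editing were poor, which your flow cytometry and blot will show.

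If CD73 is the main enzyme, the edited cells should release much less blank-corrected phosphate than unmodified cells, roughly in line with the loss of surface CD73, provided AMP is not exhausted within the hour. Expect a remainder from CD73-positive cells and other enzymes such as alkaline phosphatase. Little change despite confirmed CD73 loss would argue against CD73 being the main enzyme.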